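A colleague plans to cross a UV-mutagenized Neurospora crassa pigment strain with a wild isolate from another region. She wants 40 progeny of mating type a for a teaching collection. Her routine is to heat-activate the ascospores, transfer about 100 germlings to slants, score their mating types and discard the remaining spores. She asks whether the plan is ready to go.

Her total rests on the usual expectation that half the progeny will be of each type, which is unsafe with a mutagenized parent or divergent lineages. In Trichoderma reesei, RutC30 crossed with A2 gives only about a quarter MAT1-2, even with every germinating ascospore picked. That figure belongs to that pair. Her Neurospora cross could be skewed in either direction or not at all, so she should treat her first batch as a pilot.

She should take every germling from a few plates, ignoring colour and vigour, and type about 100 alongside both parents, using PCR or female-fertile testers of both types. Next she should calculate the fraction of type a and its 95% binomial interval. If the interval excludes 50%, she should plan from the measured fraction. If it includes 50%, she should use its lower limit, because a departure of about ten percentage points can escape notice. This detects a skew without revealing its source.

She should keep the spare spores, divide 40 by the chosen fraction, add a sampling margin and pick up to that total.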